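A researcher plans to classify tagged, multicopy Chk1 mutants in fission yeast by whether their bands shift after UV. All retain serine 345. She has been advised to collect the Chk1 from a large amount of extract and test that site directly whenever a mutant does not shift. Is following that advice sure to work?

Seeing a shift requires both phosphorylation and a distinguishable upper band. Mutants can meet only the first condition while wild type meets both, so shifts alone yield false negatives. It follows that the phosphate needs its own probe.

Yes, this works: it reveals phosphorylation that direct blots miss, down to its own detection limit. Immunoprecipitate from 10 mg of protein with phosphatase inhibitors, with and without UV, and blot for phospho-S345 and the tag. Accept reproducible induced bands that an S345A control lacks. Given matching recovery and a strong wild type, call blanks "no detectable S345 phosphorylation."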